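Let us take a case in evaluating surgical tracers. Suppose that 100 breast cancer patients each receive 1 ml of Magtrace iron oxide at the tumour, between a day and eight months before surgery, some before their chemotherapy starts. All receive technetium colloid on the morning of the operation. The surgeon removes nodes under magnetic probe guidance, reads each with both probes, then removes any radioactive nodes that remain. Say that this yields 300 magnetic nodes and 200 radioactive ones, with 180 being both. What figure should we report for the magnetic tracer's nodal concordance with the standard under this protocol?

Let's put the counts on the board. We have 180 nodes carrying both tracers, 20 that are radioactive only and 120 that are magnetic only, making 320. Nodal concordance conventionally asks what fraction of the standard's nodes the new tracer also finds, so our denominator is the 200 radioactive nodes.

Now, what does that standard rely on? Technetium colloid mapping was developed in untreated patients, with injection shortly before surgery. It assumes open lymphatics and particles that lodge in the first draining nodes. Our technetium is fresh, but some patients have had chemotherapy, which can scar or reroute lymphatics. That could make technetium a less perfect guide to the original sentinel nodes. However, we are measuring agreement with it, and any resulting disagreement is properly counted. The final radioactive sweep also ensures that nodes missed magnetically enter our denominator.

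The iron, meanwhile, has had up to eight months to move, so we should ask whether it clears or drifts downstream. Macrophages retain it in nodes for many months, and clearance would show up among the 20 radioactive-only nodes. Even if it explained all of them, that is only a tenth of the reference nodes, and it is already in the result. Drift may explain some of the 120 magnetic-only nodes, but those enter neither our numerator nor our denominator. They mean more nodes removed, three per patient against two, without invalidating the calculation. Since early injection is part of the protocol, we have nothing to correct for.

So we report a nodal concordance of 180/200, or 90%. Alongside it we give the reverse concordance, 180/300 or 60%, clearly labelled, so that readers can see the extra nodes the magnetic tracer picks up.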